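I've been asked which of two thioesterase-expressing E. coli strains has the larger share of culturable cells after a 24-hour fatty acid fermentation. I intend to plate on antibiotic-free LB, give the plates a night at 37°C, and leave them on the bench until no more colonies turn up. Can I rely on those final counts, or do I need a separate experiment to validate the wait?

Yes, I can rely on them. Counting until the numbers hold steady picks up the late colonies that a next-morning reading leaves out, and it works whatever makes them late. The recounts themselves show me when I am finished.

What I can't rely on is a date fixed in advance. The times described for these plating conditions are two nights for one producer and around five days for some others. I'll reserve four nights of bench space and let each strain's tally set its end. I'll dot the colonies at every reading and bag the plates against drying, with an uninoculated plate to show contamination.

Since I want a share of cells, I'll divide final colony-forming units per mL by flow cytometry events per mL, and treat an inactive-enzyme control the same way. I don't need SYTOX Green to confirm the result, because in these producers it scores more cells as intact than ever show up in a five-day count.

Whether waiting will reverse the order of my strains is an open question, but I need the right fractions regardless. I'll go ahead and report the plateau values.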